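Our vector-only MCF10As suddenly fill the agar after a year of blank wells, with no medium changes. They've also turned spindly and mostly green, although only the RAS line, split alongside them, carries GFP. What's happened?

Your vector culture has almost certainly been contaminated with the RAS line and overgrown. Spontaneous transformation wouldn't make cells green, whereas a shared pipette or medium bottle could explain all three changes. A mislabelled flask is the other possibility, and the remedy is the same.

- Confirm it by comparing GFP with parental and RAS cells, ideally by flow, or by PCR for the RAS construct. A distinct extra GFP-negative population favours mixing over a swap. STR profiling won't help, as both lines are MCF10A.
- Discard the culture and any opened medium, PBS or trypsin the lines shared. Don't try sorting it clean, because a few remaining RAS cells could take over again.
- Thaw a vector vial frozen well before the change, and check that it's cobblestoned, GFP-negative and blank in agar. If none is clean, remake the line from early parental cells.
- Treat vials and results since the last blank assay was seeded as suspect until checked. Look at the RAS flask too, in case the swap went both ways.

From now on, give each line its own bottles, keep only one in the hood at a time, and handle the vector cells first. A glance under the GFP channel at each split will catch a repeat early.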